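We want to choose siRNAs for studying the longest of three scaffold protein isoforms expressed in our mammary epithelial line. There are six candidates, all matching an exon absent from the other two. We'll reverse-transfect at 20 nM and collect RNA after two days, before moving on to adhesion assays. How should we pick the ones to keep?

You're trying to alter one member of a family while leaving its relatives in place. Precise aim doesn't ensure that, because a gene's remaining products can respond indirectly, possibly by compensation. Choosing on depletion alone could therefore favour a candidate that lowers all three, and you'd assign its adhesion phenotype to the longest.

Expect some candidates to raise the unmatched isoforms and others to lower them, reproducibly, though generally by less than the target changes. Only measurement will tell you which does what.

Test each separately in three independent transfections, alongside a non-targeting control, an independent control transfection and a pool against all isoforms. Run qPCR for all three isoforms and a shared region. Keep preferably four siRNAs that reduce the target both absolutely and relative to its siblings, treating roughly equal falls as whole-gene knockdown. Don't discard one just because a sibling moves, since candidates that move it in opposite directions make your adhesion test stronger.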